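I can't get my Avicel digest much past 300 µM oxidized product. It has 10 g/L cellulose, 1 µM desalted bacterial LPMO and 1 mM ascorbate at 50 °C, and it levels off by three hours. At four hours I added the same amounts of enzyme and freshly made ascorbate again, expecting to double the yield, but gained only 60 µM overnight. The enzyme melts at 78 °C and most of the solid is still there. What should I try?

Try adding another 1 µM enzyme without the ascorbate. Your first dose has probably suffered oxidative damage, which can happen far below the melting point. Each cleavage costs about one ascorbate, so 300 µM product may leave enough for a restart, although side reactions also consume it. Another 1 mM can lower the yield, probably by generating excess peroxide that damages the new enzyme.

That penalty varies between enzymes, so run a digest to the plateau, split it, and compare these overnight with your usual top-up and an unsupplemented control, correcting for dilution:

1. Give one portion enzyme alone and another ascorbate alone. A restart with only the former points to inactivation. Include ascorbate only if your usual top-up beats enzyme alone, and retest before further rounds because it will eventually run out.
2. Give the top-up plus another 10 g/L Avicel, since accessible sites can run short while plenty of solid remains. A strong restart points to substrate limitation, so use 30 to 50 g/L next time.
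3. Wash the spent solid and resuspend it with fresh buffer, enzyme and ascorbate. Little product confirms an exhausted surface, while a good yield implicates the liquid or aeration.
4. Give the top-up in a well-shaken vessel with ample headspace, since air-saturated water holds under 200 µM oxygen at 50 °C. If that helps, use shallower reactions and open them regularly.
5. Add fresh Avicel and enzyme to the aerated, spent supernatant, with and without ascorbate. Poor activity in both suggests side reactions from copper released by damaged enzyme, so exchange the liquid between rounds and add ascorbate in 0.1 to 0.2 mM portions.

If you only have time for one attempt, top up with enzyme alone. Failing that, use 40 g/L Avicel at 40 °C with good shaking and the same starting enzyme and ascorbate concentrations. More substrate protects the enzyme, and the lower temperature slows peroxide formation. If you simply want more oxidized oligosaccharides, phosphoric acid swollen cellulose offers much more accessible surface.

If your 300 µM is soluble product only, digest a stopped sample with LPMO-free cellulase to count the oxidized ends left on the solid. Your total yield, and therefore ascorbate use, may already be appreciably higher, especially without a cellulose-binding module.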